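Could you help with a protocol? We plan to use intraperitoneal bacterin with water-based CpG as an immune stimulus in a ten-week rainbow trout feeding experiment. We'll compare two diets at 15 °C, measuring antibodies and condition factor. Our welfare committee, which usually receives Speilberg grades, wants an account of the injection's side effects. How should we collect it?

Before adopting the customary measure, notice that it sees harm through one particular consequence. Anything that doesn't lead to that consequence goes unreported. Immunologists lose useful T cells this way by screening for division: some kill tumour cells without measurably dividing, possibly for lack of extra stimulation.

Your fish could likewise react without forming adhesions, and the committee would get too favourable an account.

Trout develop pigment independently of adhesions, even with bacterin alone, but Speilberg recognises it only at grades 5–6. Grade the two separately, from 0 to 3, at three and ten weeks, with buffer-injected and uninjected controls on each diet. No such score reveals microscopic fibrin, so stain the injection site, anterior kidney, spleen, liver and heart with martius scarlet blue. CpG formulations can also fill the abdomen with fluid while scores stay low. Record distension and fluid in every sampled fish, and check those records before crediting either diet with a higher condition factor.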